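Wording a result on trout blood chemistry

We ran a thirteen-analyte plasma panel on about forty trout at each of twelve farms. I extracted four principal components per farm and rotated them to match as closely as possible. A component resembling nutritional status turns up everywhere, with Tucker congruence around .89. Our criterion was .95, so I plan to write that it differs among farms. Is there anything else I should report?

Best answer: That sentence could turn estimation error into a farm effect. Twelve PCAs have fitted twelve different sets of noise, and rotation need not fully separate general components from local ones. A component that is exactly the same everywhere frequently scores under .95, however well you rotate. Your .89 leaves the question open.

Address it with a simultaneous component model. After standardizing analytes within farms, fit all the fish by least squares, with one block of loadings held equal across farms and another free to vary. Keep four components in total, with uncorrelated, unit-variance scores at each farm. Start with all four free, then make one, two, three and all four common. Each time, calculate 1 − residual sum of squares/total sum of squares.

Keep the model just before this quantity drops markedly. Rotate its common block alone and see whether your nutritional component is there. If so, report it as shared, along with the fit sacrificed. Try several starts and the models on either side, because close resemblance can be mistaken for identity.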